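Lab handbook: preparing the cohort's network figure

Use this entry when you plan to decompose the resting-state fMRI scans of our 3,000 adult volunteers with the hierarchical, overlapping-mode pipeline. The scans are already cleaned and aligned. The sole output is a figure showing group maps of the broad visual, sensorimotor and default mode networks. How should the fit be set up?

1. Confirm the output. Mode count needs comparing when you analyse temporal connectivity, whose similarity across people can rise sharply at 100–150 modes. This figure uses only broad group maps.
2. Run stochastic PROFUMO with about 25 modes. That is enough for these networks, and a larger fit would spend days adding detail you do not need.
3. Inspect the maps and set aside empty or artefactual ones, so that noise is not labelled as a network.
4. Label the networks by their anatomy and make the figure from this single fit.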